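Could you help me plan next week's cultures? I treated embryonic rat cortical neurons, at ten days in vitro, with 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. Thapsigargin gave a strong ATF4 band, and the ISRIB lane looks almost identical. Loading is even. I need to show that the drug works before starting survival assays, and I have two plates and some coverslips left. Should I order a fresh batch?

Keep your batch for now. In these neurons, ISRIB can partly restore protein synthesis while leaving ATF4 almost fully induced, so your blot cannot establish that it failed. Reports differ between labs, so test this in your cultures.

Set up vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor should suppress ATF4, which makes it a useful control but no substitute for ISRIB.

Give priority to translation. After five hours, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, including a cycloheximide control. Detect it by click chemistry and quantify individual MAP2-positive cells. On sister coverslips, measure background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. Treat HEK293 cells alongside, since good stock should block their ATF4 induction.

For each readout, calculate the fraction reversed as (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle). If neuronal translation partly recovers while ATF4 falls mainly in non-neuronal cells, your ISRIB is active. Reorder if it fails in HEK293 cells too.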